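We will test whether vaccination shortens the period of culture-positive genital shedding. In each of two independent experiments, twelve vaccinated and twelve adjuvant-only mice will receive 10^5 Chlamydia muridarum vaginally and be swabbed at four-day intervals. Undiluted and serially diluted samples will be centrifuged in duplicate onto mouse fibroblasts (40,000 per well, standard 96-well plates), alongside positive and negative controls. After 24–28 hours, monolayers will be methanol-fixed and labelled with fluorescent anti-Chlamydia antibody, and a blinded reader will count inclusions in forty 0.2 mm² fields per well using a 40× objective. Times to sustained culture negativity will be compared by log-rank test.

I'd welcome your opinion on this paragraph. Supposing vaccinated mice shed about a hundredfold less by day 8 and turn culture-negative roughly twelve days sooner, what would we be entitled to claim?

Let's follow the swab to the microscope. It collects antibody as well as bacteria, so vaccinated samples could be partly neutralised in the tube. But elution dilutes the secretions heavily, and strong interference should show as counts that fail to track the dilution series. We wouldn't expect it to manufacture a hundredfold gap.

Spinning promotes infection equally in both groups, and methanol permeabilises the inclusions while sparing the usual antigens and the polystyrene.

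Then we count. Forty fields cover 8 mm² of a roughly 32 mm² well, so could we miss positives? With one inclusion in each duplicate, we'd miss both about 56% of the time, but with ten in each, only about 0.3%. That affects the very tail of shedding in both groups, and requiring sustained negativity softens it further. It might move a mouse by one swab, but hardly a whole group by three.

We could therefore claim that vaccination reduced day 8 culturable shedding about a hundredfold and shortened culture-positive shedding by roughly twelve days relative to adjuvant alone, at four-day resolution. The paragraph is sound, though we should state the detection limit and define "sustained". The claim wouldn't extend to tissue eradication or protection from upper-tract disease.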